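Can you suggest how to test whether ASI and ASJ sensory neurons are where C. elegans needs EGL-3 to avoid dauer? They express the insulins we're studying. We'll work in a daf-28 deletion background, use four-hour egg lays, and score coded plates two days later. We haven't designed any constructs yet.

Finding a substrate in a cell doesn't establish that its processing enzyme must come from that cell. When both are headed for secretion, they may meet after release.

So EGL-3 restored in ASI and ASJ might lower dauer counts without those neurons being special. Intestinal enzyme can equal or beat neuronal enzyme in this background, and even muscle can help, though the route is unproven. Don't count on that either, as experience differs across labs. For oxidant survival, EGL-3 works from the FLP-1 neurons and fails from intestine.

Check your own case by expressing it in your two neuron classes, all neurons, intestine and muscle. Judge each line against its non-transgenic siblings, and measure expression before comparing tissues. For the requirement itself, delete native egl-3 in ASI and ASJ, with pan-neuronal and intestinal deletions alongside. Your hypothesis predicts extra dauers after the ASI and ASJ deletion, reversed by single-copy expression in those cells.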